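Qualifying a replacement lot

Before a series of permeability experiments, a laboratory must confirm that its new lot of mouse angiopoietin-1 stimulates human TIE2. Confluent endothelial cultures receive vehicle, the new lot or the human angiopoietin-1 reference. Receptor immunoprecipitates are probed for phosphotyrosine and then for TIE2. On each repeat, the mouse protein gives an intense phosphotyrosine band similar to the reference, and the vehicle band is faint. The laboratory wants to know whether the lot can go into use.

Quantify the blots already in hand by dividing each background-corrected phosphotyrosine band by its total TIE2 band. Use unsaturated exposures, and compare the new lot with vehicle and reference within each independent experiment. If normalization preserves the large increase, accept the lot as active and record its number, the dose and the cells used.

A ligand from another species sometimes needs more work. When it binds weakly or forms few higher oligomers, it may activate only a little TIE2 at cell-cell junctions, and that signal can disappear into the lysate average. A nearly flat blot would therefore call for staining confluent cells and measuring phosphorylated relative to total TIE2 within their junctions before declaring the ligand inactive.

Here, however, the band is as intense as the reference. Averaging has plainly not concealed the response, and blotting is adequate for confirming a strong agonist. Microscopy would not alter the decision. If the permeability work requires matched potency between lots, run an ordinary dilution series by blot and choose the working concentration from it.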